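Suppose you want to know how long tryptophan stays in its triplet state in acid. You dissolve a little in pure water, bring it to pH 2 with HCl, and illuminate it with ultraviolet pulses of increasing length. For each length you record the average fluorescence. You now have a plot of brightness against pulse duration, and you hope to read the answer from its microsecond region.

Add about 40 mM HEPES or Tris, reset the pH, and measure again. Without buffer, fluorescence climbs between roughly 0.5 and 10 µs, probably because light slowly drives tryptophan into a brighter protonation state. That climb can cancel the triplet decay you hoped to fit. You would never normally choose these buffers for pH 2, but here they evidently serve to hurry proton exchange along. Check by raising the concentration from zero to 40 mM under your strongest illumination. Fit only once the climb has gone and further buffer leaves the shape unchanged.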